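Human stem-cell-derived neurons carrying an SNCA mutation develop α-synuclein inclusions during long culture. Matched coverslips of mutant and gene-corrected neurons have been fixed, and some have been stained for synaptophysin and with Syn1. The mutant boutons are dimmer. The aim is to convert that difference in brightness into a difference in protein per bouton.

Background-subtracted brightness is roughly I = k × P × A, where k is the detection gain, P is the protein amount, and A is the fraction of epitopes accessible. Dividing mutant by control cancels k, leaving the protein ratio multiplied by the accessibility ratio.

Aggregation may bury Syn1's epitope, residues 91–99, so halved accessibility would look exactly like halved protein. A distant epitope shares P but has its own A. Therefore, stain sister coverslips with a C-terminal antibody and compute 100 × (1 − mutant mean / control mean) for each. Shared decline supports depletion, while Syn1's excess may reflect masking.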